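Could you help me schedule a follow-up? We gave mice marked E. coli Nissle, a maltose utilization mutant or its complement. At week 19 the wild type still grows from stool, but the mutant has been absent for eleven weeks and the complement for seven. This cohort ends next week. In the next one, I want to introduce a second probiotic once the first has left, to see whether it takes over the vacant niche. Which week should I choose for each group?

Plate separate gut segments from every mouse next week before choosing any date. Your design assumes a vacant niche, yet strains absent from stool this long can remain at 10 to 100 times the fecal detection limit. Your complement could even be as abundant internally as the wild type.

Collect final stool, followed by proximal small intestinal, ileal, cecal and colonic contents, changing instruments between sites. Weigh, homogenize, dilute and plate on your stool medium. Multiply colonies by dilution factor and suspension volume, then divide by the product of plated volume and sample mass to get CFU/g. Repeat with one colony for each detection limit. Confirm isolates from stool-negative mice, and check a chromosomal marker if selection uses a plasmid.

If a strain remains, your follow-up would test competition with a resident, and these stool curves cannot supply a clearance date. If all segments are negative, it is undetected at those sites and limits at week 20. Any earlier date needs its own necropsy group, because too little is known to predict hidden carriage for Nissle.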